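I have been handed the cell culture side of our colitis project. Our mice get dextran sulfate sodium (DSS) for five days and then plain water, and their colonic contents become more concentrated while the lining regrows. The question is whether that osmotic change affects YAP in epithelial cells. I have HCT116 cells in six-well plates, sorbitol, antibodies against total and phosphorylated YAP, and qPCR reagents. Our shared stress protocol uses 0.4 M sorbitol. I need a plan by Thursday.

My first job is to get the dose from the tissue. Early in recovery from DSS, colonic contents rise by roughly 100 mOsm/kg. Added sorbitol in mM approximately equals injured minus uninjured osmolality in mOsm/kg, so I need 0.1 M.

I cannot treat 0.4 M as a stronger version of that, because the response reverses. At 0.2 M and above, LATS activation raises inhibitory YAP phosphorylation. Near 0.1 M, phosphorylation falls and target genes rise, because OXSR1 restrains the Hippo kinases through RhoB and F-actin. The shared protocol could give me a clean blot with the wrong sign.

I will make 1 M sorbitol in medium and add 222 µL to each well containing 2 mL. Controls get 222 µL of plain medium. After 20 minutes I will lyse and blot for phospho-S127, phospho-S381 and total YAP, expecting both ratios to fall. Parallel wells will tell me whether CTGF and CYR61 transcripts rise. If the change is faint, I will add replicates and leave the dose alone, since doubling it may reverse the result.

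The evidence for the mild response is thin and other labs' results are mixed, so I need to check it in my cells. I will compare 0, 0.05, 0.1, 0.2 and 0.4 M at one density and time, then vary time separately. The top dose should raise phosphorylation. The crossover is probably between 0.1 and 0.2 M, but it has not been mapped.

For mechanism, OXSR1 knockout should abolish both the fall and the gene induction, while NLK knockdown should leave the fall intact. NLK can drive transient nuclear entry under strong stress, but I should not borrow that explanation here.

Even if everything fits, I will describe the link between luminal osmolality and YAP activation in our mice as correlative.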